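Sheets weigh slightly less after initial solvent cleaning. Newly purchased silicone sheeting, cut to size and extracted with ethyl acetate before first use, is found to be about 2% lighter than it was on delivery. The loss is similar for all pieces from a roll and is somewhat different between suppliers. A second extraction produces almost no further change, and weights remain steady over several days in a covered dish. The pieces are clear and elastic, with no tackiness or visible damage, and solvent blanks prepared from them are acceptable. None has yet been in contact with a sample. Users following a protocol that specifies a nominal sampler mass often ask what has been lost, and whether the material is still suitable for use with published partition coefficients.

The lost material is uncrosslinked silicone, mainly short linear and cyclic siloxane oligomers left over from manufacture, and the sheets are suitable for use. Removing it is the purpose of the cleaning, and a loss of about 2% is typical. The amount depends on formulation and cure, which explains why it is consistent within a roll but differs between suppliers. The negligible second loss, steady weights and acceptable blanks show that cleaning and drying are complete, so no further treatment is needed.

Published partition coefficients are normally measured on pre-extracted silicone, so the cleaned sheet is the appropriate material to apply them to. The choice of product matters more, because fillers and formulation affect partitioning. Use coefficients for the same product where possible. Otherwise, apply a published conversion between polymers, or use values for a similar silicone and state the added uncertainty. If greater accuracy is needed, equilibrate the new and reference silicones together in a spiked methanol and water mixture and use their concentration ratio as the conversion. Check also whether the coefficients are expressed per mass or per volume of polymer.

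Treat the protocol's nominal mass as a target, and use each piece's actual cleaned, dry mass in calculations. Using the delivery weight would make concentrations in the silicone about 2% low. That is minor in itself, but it matters if lipid uptake is measured by weighing, because a gain of around 1% would be completely hidden. If the protocol has a tight mass tolerance, cut future pieces about 2% heavier.

Store the cleaned pieces in sealed glass jars, as they readily absorb contaminants from air, and keep a few from each batch as blanks. Recording the percentage loss for each roll provides a handy check later, since an unusually small loss can reveal incomplete cleaning or retained solvent.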